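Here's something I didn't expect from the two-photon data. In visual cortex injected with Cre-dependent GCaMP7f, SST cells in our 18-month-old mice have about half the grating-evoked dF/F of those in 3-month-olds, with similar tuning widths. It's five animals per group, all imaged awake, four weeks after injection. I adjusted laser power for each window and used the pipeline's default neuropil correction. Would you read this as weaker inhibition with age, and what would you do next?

I wouldn't call it weaker inhibition yet. SST cells may really respond less with age, but my first suspicion is an inflated baseline in the old mice. Aged cortex accumulates lipofuscin, which fluoresces under two-photon excitation and adds to F0. Because it sits inside somata, neuropil correction won't remove it, and it could halve dF/F while leaving tuning intact.

I'd work through these in order, starting with the data you have.

1. Look for lipofuscin as static granules visible in both green and red channels. Mask those pixels, re-extract the traces and see whether the gap closes. Uninjected cortex at matched depth and power will show how much it contributes.

2. Test the neuropil correction. Cloudier windows increase contamination, so rerun with coefficients from about 0.5 to 0.9, and check that corrected F0 never approaches zero. Plot amplitude against power and depth, and compare raw dF and F0 separately where settings match.

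3. Match behavioral state. Running strongly affects SST visual responses, and old mice often run less. Compare stationary trials at similar pupil sizes, and check the eyes for cataracts.

4. Compare expression. The same four weeks can give different GCaMP levels at different ages, and dF/F cancels expression only when resting GCaMP is well above autofluorescence, so very dim cells can read low despite normal activity. Exclude cells with filled nuclei, plot dF/F against F0 at matched settings after masking lipofuscin, and compare cells of similar brightness.

Treat the mouse as the unit throughout, using animal means or a mixed model, and plot all ten.

If the difference survives, record cell-attached spikes while imaging SST cells in slices from both ages. Similar dF/F per spike would support a true drop in firing. Imaging pyramidal cells would then show whether visual drive has fallen generally.

To claim weaker inhibition, you need to measure the output. I'd record optogenetically evoked SST IPSCs in pyramidal cells across a range of light intensities. Reduced surround suppression in vivo would be good supporting evidence, and is the easier experiment to add on your current rig.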